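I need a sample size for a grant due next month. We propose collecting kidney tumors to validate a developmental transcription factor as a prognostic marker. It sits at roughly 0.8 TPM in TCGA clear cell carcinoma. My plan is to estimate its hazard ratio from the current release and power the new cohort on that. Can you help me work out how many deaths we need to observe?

TPM values come from software assigning reads to genes, and with so few reads, another pipeline may yield a different hazard ratio and budget. Download both STAR and legacy RSEM values, naming one primary beforehand. Check their correlation in matched patients, standardize each to unit SD, and fit identical Cox models.

For each estimate, 80% power at two-sided 5% requires roughly 7.85/(ln HR)² deaths, and more if covariates correlate with expression. Halving the log hazard ratio quadruples that number. Show both estimates, intervals and sample sizes, without picking the cheaper. How often sources disagree is poorly known, so check yours before budgeting.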